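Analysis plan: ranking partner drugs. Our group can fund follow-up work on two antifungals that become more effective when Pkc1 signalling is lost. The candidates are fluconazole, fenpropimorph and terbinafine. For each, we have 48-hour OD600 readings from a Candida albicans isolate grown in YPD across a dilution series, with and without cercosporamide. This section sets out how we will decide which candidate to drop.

The usual analysis would drop the drug with the smallest MIC shift, but that could eliminate terbinafine for the wrong reason. Cercosporamide enhances the other two candidates yet can fail with terbinafine, even though genetically impairing Pkc1 causes terbinafine hypersensitivity. It reportedly even protects hypersensitive mutants from that drug. All three candidates block ergosterol synthesis, but compatibility must be established for each.

We will therefore postpone ranking until terbinafine has been retested with staurosporine, running the other candidates alongside it for comparison. We will titrate staurosporine alone and use the highest dose preserving about 90% of growth. After 48 hours at 30°C, each blank-corrected reading will be divided by its matching antifungal-free control. MIC80 is the lowest concentration reducing growth by 80%, and candidates will be ranked by MIC80 without staurosporine divided by MIC80 with it.

Any pairing in which the inhibitor improves growth at inhibitory antifungal doses will be marked unresolved. Evidence for the incompatibility is limited, so we will also inspect our existing plates for that pattern. Because staurosporine inhibits many kinases, follow-up will begin with genetic confirmation.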